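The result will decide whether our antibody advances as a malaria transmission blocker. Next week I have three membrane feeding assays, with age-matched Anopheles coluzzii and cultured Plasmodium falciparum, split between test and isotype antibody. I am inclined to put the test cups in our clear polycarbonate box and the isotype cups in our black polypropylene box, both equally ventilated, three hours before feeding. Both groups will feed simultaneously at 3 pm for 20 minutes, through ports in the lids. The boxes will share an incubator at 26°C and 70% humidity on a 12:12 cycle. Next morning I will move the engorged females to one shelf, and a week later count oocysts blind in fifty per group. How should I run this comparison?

The antibody is meant to be the only thing separating these groups, yet each treatment also gets its own box, from three hours before feeding until the next morning. Age, parasite culture and feeding time are matched, and blind counting protects the readout, so the boxes deserve the attention.

Could the plastics matter chemically? The mosquitoes sit in cups, with little contact and under a day of exposure, so leaching seems negligible. Black plastic absorbs more light and could run warmer, and early falciparum development is heat sensitive. With ventilation and ordinary incubator lamps, however, I would expect only a small difference from 26°C.

Light itself is harder to dismiss. Assuming 3 pm falls in the light phase, the test mosquitoes will experience daytime, while the controls will have spent three hours in near darkness. Anopheles coluzzii bites at night, and light suppresses its feeding. The controls may therefore feed more readily and take fuller meals. Keeping only engorged females removes the nonfeeders, but it does not equalize meal volume, and it may select different subsets from each group. Larger meals contain more gametocytes, which can yield more oocysts. Lighting also influences daily rhythms in digestion and immunity, and the difference would persist into the hours when parasites fertilize and begin forming ookinetes.

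Fewer oocysts in the clear box could then look like transmission blocking. I cannot be sure of the size or even the direction of the bias, but all three assays would repeat it, and neither fifty dissections nor blinding would separate it from the antibody effect.

I am confident that this arrangement should change before it decides the antibody's future. Put both groups in the same kind of box, preferably black to encourage feeding, with test and isotype cups interspersed and their positions randomized for each assay. If one box cannot hold them all, divide each treatment equally between the boxes. The remaining schedule can stay.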